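Dear colleague,

Reading a cell fusion assay hastily, you might decide that a soluble peptide barely compensates for a receptor's missing end. But the usual timetable suits the intact receptor. Given a preincubation with peptide, just too cool for fusion, and then warmed, the shortened one does far better, probably because it engages slowly.

You might similarly dismiss a new RNA polymerase after trying it in the standard enzyme's slightly alkaline buffer, when it would thrive in mild acid. Each time, the challenger is judged on the incumbent's home ground. That brings me to your plan.

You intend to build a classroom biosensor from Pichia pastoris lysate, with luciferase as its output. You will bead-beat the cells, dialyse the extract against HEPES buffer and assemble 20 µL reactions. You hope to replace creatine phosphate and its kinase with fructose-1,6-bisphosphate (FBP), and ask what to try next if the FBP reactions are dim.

Dialysed extract is the home ground here, as the timetable and buffer were there. Creatine phosphate brings its own enzyme, while your challenger must borrow the extract's glycolysis, and dialysis probably washes away small molecules needed for that. Dim wells could keep you buying kinase needlessly.

Before giving up on FBP, make a new batch with no dialysis or gel filtration. Dialyse just part of it, then try each source at 20 mM in each version, using 35% lysate. The evidence is slender, but crude Pichia lysate can reverse the order, putting FBP ahead about twofold. The polymerase example may tempt you to fix the buffer instead. Unfortunately, nobody has identified what is lost, and supplying NAD and phosphate doesn't seem sufficient. NAD can even reduce output from crude lysate, so begin without it.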